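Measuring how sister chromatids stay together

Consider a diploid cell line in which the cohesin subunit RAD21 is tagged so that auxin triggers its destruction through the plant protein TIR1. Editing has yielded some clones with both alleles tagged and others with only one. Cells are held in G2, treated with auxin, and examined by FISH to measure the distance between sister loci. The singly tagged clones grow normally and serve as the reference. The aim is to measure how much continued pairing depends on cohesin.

This comparison risks understating cohesin's contribution, perhaps by half, because the reference cells are damaged too. They built tagged subunits into the links between sisters, and auxin destroys those subunits in place. Normal growth before treatment says nothing about tolerating that loss.

Compare each clone with auxin-treated cells of the same RAD21 genotype that lack TIR1, so that the baseline involves no destruction. Report the singly tagged clones as a partial-loss group. Findings differ among laboratories, so use their comparison with TIR1-free cells to check whether the untagged allele protects your line.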